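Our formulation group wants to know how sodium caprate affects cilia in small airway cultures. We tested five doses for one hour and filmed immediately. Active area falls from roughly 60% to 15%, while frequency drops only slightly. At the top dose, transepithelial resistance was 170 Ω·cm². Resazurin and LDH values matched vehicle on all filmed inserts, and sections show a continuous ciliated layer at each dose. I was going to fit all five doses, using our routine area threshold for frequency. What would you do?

I would fit all five as you propose. The routine threshold fails when part of a dose series kills the tissue, because a destroyed culture can still produce apparent movement and a credible frequency. Your metabolic, LDH and histology results together show living epithelium at every dose. The low resistance does not overturn that. Caprate opens tight junctions, and surviving cultures can drop below 200 Ω·cm².

Calculate one mean active area per insert and scale it to the matching vehicle control. Include the values near 15%, since they represent real ciliary impairment. For frequency, use fields that pass your threshold and show beating on playback, and enter any others as not quantifiable.

Model each readout against log dose, accounting for donor if you used several. Should the slight frequency change be too small to define a curve, give the change at each dose with its confidence interval. Tell the formulation group that caprate mainly reduces how much of the surface beats, and report the resistance drop alongside as a barrier effect.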